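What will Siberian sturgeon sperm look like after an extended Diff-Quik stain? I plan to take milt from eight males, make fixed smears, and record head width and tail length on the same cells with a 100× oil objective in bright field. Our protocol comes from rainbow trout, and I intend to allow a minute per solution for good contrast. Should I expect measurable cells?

**Best answer:** You're asking one exposure, adapted from a different fish, to suit both a bulky structure and a very thin one. In that position, the time needed to see the thin one may be enough to distort the other. Better contrast tells you nothing about whether shape has survived.

I would suspect enlarged heads and disappointing tails, which would leave you overstating width and perhaps missing tail tips. That is only a suspicion for your species. It comes from limited evidence in Russian sturgeon, and the mechanism is unknown.

In that relative, Diff-Quik swells sperm heads despite fixation, as does plain eosin. Brief staining leaves the tail hard to see, and none of the timings tried delivers a clear tail with an undistorted head. Spermac shows both, at dimensions near those from electron microscopy.

Split one sample before committing the rest. Keep some cells unstained, put one smear through your schedule, and stain another with Spermac: 5 minutes of fixation, 15 minutes of drying at 37 °C, then 1 minute each in A, B and C, washing in tap water after each. Air-dry and compare head widths with the unstained cells, ideally viewed by phase contrast. A suitable stain should match them and show the tail to its tip. If changing the time merely swaps one defect for the other, change the stain.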